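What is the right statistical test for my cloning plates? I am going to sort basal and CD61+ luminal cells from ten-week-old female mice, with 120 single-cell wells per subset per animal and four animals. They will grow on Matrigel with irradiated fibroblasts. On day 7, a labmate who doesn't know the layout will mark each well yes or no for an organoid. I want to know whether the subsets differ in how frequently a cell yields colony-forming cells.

Sort out the readout before choosing a test. Your labmate will mark "no" for about half the luminal wells that contain colony-forming cells (CFCs), and for only a few such basal wells. You can get a convincing difference between subsets that really yield CFCs at similar frequencies. Neither blinding nor four animals corrects this.

The missed wells may hold very small clones, or undivided or dispersed cells. The explanation is unsettled, but replating detects them regardless.

Try this on a pilot from each subset:

1. Keep the day 7 yes/no scoring.
2. Harvest the "no" wells as well as the "yes" wells, never pooling them. Give each 60–90 minutes in 5 mg/ml dispase at 37°C and 3–4 minutes in 0.25% trypsin/EDTA, then dissociate by pipetting.
3. Transfer to adherent plates with irradiated fibroblasts, in mammary colony medium with serum and EGF. Grow at 5% oxygen with 10 µM Y-27632.
4. After 6–7 days, count the colonies from each original well. Note how many wells gave exactly one, since the founder may never have divided.
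5. Line up the two results for every well, separately for each subset. Good basal agreement does not validate the luminal scores.

Your frequency for each mouse and subset is the number of wells producing colonies over the number assayed. Also give dilution-corrected CFCs per positive clone, as medians and distributions because the spread is wide. That is where you should expect a real difference, with basal clones typically about sevenfold higher.

These frequencies describe what cells produce after culture. Use freshly sorted cells to measure existing colony-forming activity, and transplantation for any stem cell claim.

If the "no" wells yield colonies often enough to change the comparison, replate everything and run your statistics on those frequencies. If you skip the pilot, report your result only as visible organoid formation.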